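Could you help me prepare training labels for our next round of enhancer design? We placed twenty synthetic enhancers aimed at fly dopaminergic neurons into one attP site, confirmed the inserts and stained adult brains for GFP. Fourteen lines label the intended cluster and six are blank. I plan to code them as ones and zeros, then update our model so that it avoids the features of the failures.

Those zeros need checking before you train. A blank line may have lost or respecified the neurons, whatever its landing site, so your model could learn to treat functional designs as silent.

Co-stain about ten brains per blank line for GFP and tyrosine hydroxylase, alongside an age-matched positive line. Assign zero only where the intended cluster looks normal but lacks GFP. Where both signals are missing despite good marker staining elsewhere, record "inconclusive" and withhold that design from activity training. Keep all twenty in the denominator when reporting your success rate.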